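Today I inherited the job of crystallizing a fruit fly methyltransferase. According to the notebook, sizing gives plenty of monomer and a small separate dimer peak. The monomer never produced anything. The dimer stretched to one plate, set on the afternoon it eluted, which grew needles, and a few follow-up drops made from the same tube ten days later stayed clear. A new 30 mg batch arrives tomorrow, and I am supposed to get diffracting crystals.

Before blaming the reservoir solution, I should ask what was in that tube by day ten. The dimer may have partly reverted. If so, slow exchange could also solve my shortage, because concentrated, monomer-rich protein can become mostly dimer in a few days.

Tomorrow I'll split off 12 mg to sit at 4 °C at several mg/mL. I'll resolve the rest and retry the needle condition that same hour. Then I'll track the waiting sample through at least three daily runs at fixed load, plotting dimer/(monomer + dimer) by area. When the curve flattens, it all goes through the column, sooner if I see aggregate or losses. With plates already laid out, both species can get full screens immediately at matched mg/mL and temperature. Whatever remains goes straight into liquid nitrogen.

This is a lightly supported hunch, so I'll rerun each pool on days one and three. If both peaks return, I'll keep the pools apart and make a fresh separation, or a column-checked frozen aliquot, the start of every tray.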